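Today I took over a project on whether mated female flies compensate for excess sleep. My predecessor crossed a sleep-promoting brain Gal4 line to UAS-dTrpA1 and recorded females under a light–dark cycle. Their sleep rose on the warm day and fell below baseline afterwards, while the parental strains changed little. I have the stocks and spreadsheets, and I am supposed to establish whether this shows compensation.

I need to know whether the rise and the fall come from the same cells. Many brain drivers also label the ventral nerve cord, which could produce the fall independently of the extra sleep. More parental controls would not tell me that.

I will compare driver plus dTrpA1 with and without tsh-Gal80, including parental controls for both. First I must see that Gal80 removes cord GFP but spares the brain target at identical imaging settings. All genotypes will then run together through a 22°C baseline, 24 hours at 29°C and a full recovery day. I am keeping mated females and the same lighting.

For each phase, I will subtract the controls' change from baseline from the experimental change, then test directly whether Gal80 alters that effect. Comparable induction without the fall would implicate tsh-expressing cells and argue against compensation. If both survive, compensation is possible but unproven. If both vanish, I cannot credit the brain target alone. This dissociation has little evidence across drivers, so I will not presume the answer.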